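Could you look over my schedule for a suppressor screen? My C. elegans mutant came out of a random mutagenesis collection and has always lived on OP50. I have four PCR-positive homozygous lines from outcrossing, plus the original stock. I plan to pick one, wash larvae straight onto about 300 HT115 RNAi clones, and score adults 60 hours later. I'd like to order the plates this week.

Before ordering, find out how those lines grow on the screening food. Mutagenized stocks can carry extra mutations that stay quiet on OP50 but badly slow development on HT115, even with empty vector. You could end up collecting suppressors of the wrong defect. The evidence comes from one stock with a faulty copper importer, so I can't give you odds.

First, obtain a separately derived allele, ideally a CRISPR deletion in your wild type. It shows what losing your gene does without the old background.

Second, replace the wash with bleached eggs. Washing carries OP50 along, and just 1% in the lawn can disguise the slowdown.

Third, plate your four lines, the original stock, the new allele and wild type on both OP50 and pure empty-vector HT115. Time three replicates of over 50 animals to mid-L4, reserving at least five days.

Choose a line that keeps pace with the new allele, or use the new allele if all four lag. Then revisit your 60-hour endpoint. Judge clones against same-genotype empty-vector controls, and confirm suppressors with an independent allele.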